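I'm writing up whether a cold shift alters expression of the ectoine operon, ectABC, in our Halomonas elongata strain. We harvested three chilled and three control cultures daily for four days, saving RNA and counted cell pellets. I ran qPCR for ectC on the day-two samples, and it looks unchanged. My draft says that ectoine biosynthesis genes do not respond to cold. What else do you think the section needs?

For now, that sentence can name only ectC on day two. Sharing an operon does not oblige ectA or ectB to behave likewise, and either could have gone up or down.

Return to your RNA and amplify each of the three genes separately for all four days. Quantify ectoine per cell in the matching pellets, then graph it alongside each gene's fold change. If the genes differ, report them individually and say which follow ectoine. Keep your broader sentence only if all three genes' confidence intervals rule out a meaningful change throughout.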